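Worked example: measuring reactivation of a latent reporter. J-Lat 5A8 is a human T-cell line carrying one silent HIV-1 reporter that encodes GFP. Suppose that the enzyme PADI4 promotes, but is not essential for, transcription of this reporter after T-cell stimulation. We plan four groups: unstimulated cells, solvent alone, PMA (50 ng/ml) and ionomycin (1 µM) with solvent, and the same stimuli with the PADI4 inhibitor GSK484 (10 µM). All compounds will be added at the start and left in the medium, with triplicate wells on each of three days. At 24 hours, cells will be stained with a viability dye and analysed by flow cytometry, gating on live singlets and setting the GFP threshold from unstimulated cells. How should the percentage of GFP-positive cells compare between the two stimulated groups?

PMA activates protein kinase C and NF-κB, while ionomycin raises intracellular calcium and activates NFAT. Together they switch on the silent reporter in a substantial fraction of cells. The unstimulated and solvent-only groups should remain near background.

PADI4 is a calcium-dependent enzyme, and GSK484 is present from the start at a concentration commonly used to inhibit it in cells. Removing its contribution should weaken transcription, so fewer cells accumulate enough GFP to cross the threshold. Because PADI4 is not essential, some cells will still respond.

Could the inhibitor disappear early and let the treated cells catch up? A short half-life in an animal largely reflects metabolism and clearance, which a well of T cells does not reproduce. Here the compound is never washed out, and it would have to lose most of its activity early enough for transcription and GFP accumulation to make up the deficit. Nothing in the setup suggests that. The comparison also concerns only the 24-hour point, at which slower activation would still appear as fewer positive cells.

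Gating on live singlets excludes dead cells and doublets, and the stimulated solvent group provides the matched reference. Average the triplicates and compare the groups within each of the three days.

The percentage of GFP-positive cells should be lower with PMA, ionomycin and GSK484 than with PMA, ionomycin and solvent, while remaining above the unstimulated background.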